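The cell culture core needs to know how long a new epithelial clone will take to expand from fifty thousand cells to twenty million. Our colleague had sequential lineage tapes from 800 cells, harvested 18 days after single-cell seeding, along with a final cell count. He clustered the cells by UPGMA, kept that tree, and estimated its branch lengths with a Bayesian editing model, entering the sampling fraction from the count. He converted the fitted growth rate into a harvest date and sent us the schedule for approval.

The schedule should wait until the rate has been refitted. Re-dating a frozen UPGMA topology can more than double inferred growth, which would cut the predicted wait by more than half. The likely reason is that an ancestor can hold only the leading edits common to all its descendants. Wrongly grouped cells imply almost blank ancestors, and a model that cannot regroup them pushes their divisions toward day zero.

He should revise the work as follows.

1. Infer topology and times together, for example with SciPhy in BEAST 2. Give each tape its own editing rate, allow unequal insertion probabilities, and fix the origin at 18 days. Budget up to a couple of weeks, or accept less precision from a random subsample.
2. If the core cannot wait, build UPGMA from distances that respect edit order and multiply all branches by 18 divided by the root height. Fit a birth-death-sampling model without changing those times. The resulting interval leaves out tree uncertainty, and the dates may be early.
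3. On either route, estimate the sampling fraction. Compare with a run fixing it at 800/N, where N is the final count. Fixing it can bias growth, possibly because recovery and filtering are uneven, so regard the estimate as an effective value.
4. Report r, birth rate minus death rate, with its interval. Birth, death and sampling cannot all be identified separately.
5. Check exp(18r) against N and ln(2)/r against the line's usual doubling time. Any time-varying model needs both checks as well.
6. Calculate the wait for the 400-fold expansion as ln(400)/r, about 6/r days, at both ends of the interval. This assumes growth continues unchanged.

Evidence for the size and direction of these biases is thin, and rescaling may fail if tapes filled early or editing rates changed. A count partway through the expansion will test the forecast.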